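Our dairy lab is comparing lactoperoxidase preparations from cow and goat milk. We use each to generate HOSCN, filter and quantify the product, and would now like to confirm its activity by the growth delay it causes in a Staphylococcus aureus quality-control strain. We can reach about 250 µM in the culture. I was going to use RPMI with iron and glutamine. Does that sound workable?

Start with LB, or active preparations could look inactive. Despite the expectation that broth quenches HOSCN, S. aureus COL stalls for one to two hours in LB at roughly 135–250 µM, whereas your maximum does little in supplemented RPMI. That ranking is unexplained and may differ for your strain, so check it. Grow cultures in both media to OD540 0.5, add 250 µM from one fresh batch, and follow them for four hours against volume-matched buffer controls. A delay confined to LB implicates the medium. If both keep growing, recheck your stock.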